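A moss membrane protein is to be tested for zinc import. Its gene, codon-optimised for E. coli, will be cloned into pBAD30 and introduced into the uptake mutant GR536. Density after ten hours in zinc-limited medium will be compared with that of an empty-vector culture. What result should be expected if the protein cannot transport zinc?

Foreign codon usage is the familiar concern, but the gene has been optimised.

Notice instead that a specialised strain is assumed to differ from normal only in the useful respect. Its other differences can decide the outcome. Thus an antiviral can fail in mice bred without interferon receptors, possibly because it needs the immune pathway they lack.

Here the relevant difference is an addition, prophage ϕ80. Intact pBAD30 raises phage output a thousandfold or more and causes early lysis, which disruption of the cloning site reduces. The moss construct may therefore outgrow its control while transporting nothing.

Because the empty vector is harmful, rescue cannot be judged against it alone. Include plasmid-free GR536 and an inactive insert. Record OD600 at six-minute intervals, inspect the region below 0.25 on linear axes, and assay supernatants for plaques around any stall. Accept complementation only if the moss gene, specifically under zinc limitation, outgrows an inactive-insert control that itself behaves like the plasmid-free host.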